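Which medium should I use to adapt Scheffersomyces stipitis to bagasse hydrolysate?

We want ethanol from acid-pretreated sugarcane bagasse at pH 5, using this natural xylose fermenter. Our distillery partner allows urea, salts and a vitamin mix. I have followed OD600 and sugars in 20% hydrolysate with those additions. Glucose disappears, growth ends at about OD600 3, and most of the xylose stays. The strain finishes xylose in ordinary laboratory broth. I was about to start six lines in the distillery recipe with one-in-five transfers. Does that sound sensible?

I would use that recipe for only two lines and give the other four 10 g/L yeast extract. Your cultures quit before the sugar you care about. Passaging them like that is likely to favour cells that survive and grab glucose quickly. If richer feeding lets them carry on into xylose, better xylose users can multiply, and some may later do the job on urea and salts.

What is known here comes from one engineered yeast in sulfite liquor, and the cause is unsettled. Your species is also very sensitive to oxygen supply. Keep shaking and fill volume identical, and check early that extract really does extend xylose consumption.

For the two lean lines, use 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄ and 0.5 g/L MgSO₄·7H₂O with vitamins and trace elements. Then treat all six alike.

1. Set out at 10-20% hydrolysate. Top up with 20 g/L xylose until you reach 30%, then with 10 g/L as far as 50%.
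2. Buffer with 50 mM potassium hydrogen phthalate, or acetate consumption will push the pH up.
3. Replace the one-in-five transfer with a measured restart at OD600 0.1 or lower. Carrying over many cells protects them and weakens selection.
4. Pass cultures on when the curve flattens and an assay shows the xylose is spent. If a lean line keeps stopping short, fork it into extract.
5. Once lag and final OD stop getting better, use more hydrolysate, heading for about 90%.
6. Plate every line and try several colonies from each in concentrated hydrolysate with the distillery's additions. Sort by xylose left and biomass formed before looking at lag, then confirm ethanol yield.

Don't skip that final screen or run it in laboratory broth. It catches both the clones that depend on extract and the fast starters that ignore xylose in hydrolysate. Run it again if you later engineer the strain or your partner cuts the vitamins.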